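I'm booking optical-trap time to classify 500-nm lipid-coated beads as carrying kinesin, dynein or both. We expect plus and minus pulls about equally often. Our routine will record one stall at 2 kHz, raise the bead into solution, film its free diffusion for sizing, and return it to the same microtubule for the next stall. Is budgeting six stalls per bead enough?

Repeated readings from one object can overstate certainty when they all inherit one starting state. With a bead left on a microtubule, successive stalls report only the motors engaged in that orientation, probably because rotation is restricted. A bead carrying both can then pass for a single-motor bead.

That requires the orientation to persist between readings. Yours diffuses freely during sizing, turning as it goes, so every stall already comes from a new placement.

Treat your stalls as separate trials. At even odds, the chance that six all point one way on a bead carrying both is 2 × 0.5⁶, or about 3%. Book the time as planned.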